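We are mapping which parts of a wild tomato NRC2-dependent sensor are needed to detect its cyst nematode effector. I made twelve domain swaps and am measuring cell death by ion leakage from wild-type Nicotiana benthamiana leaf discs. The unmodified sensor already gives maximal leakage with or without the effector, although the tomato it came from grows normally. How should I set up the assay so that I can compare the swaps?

The usual fix is to turn expression down, but that can fail if your sensor activates N. benthamiana's own NRCs. Infiltrate it alone into nrc2/3/4 plants. If leakage falls to background, stay in that line and supply NRC2 from your wild tomato. Donor helpers are not always quiet, so first verify that it gives background leakage alone and with your sensor, and high leakage with a known compatible pair. Then deliver each swap with that helper and the effector, comparing it against the same mixture lacking the effector.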